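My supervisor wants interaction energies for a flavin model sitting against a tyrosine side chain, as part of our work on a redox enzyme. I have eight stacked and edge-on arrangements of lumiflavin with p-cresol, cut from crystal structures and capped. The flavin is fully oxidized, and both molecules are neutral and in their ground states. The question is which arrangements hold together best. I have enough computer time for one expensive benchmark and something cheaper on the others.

HFLD suits this job, since it adds local coupled-cluster London dispersion to Hartree–Fock. Flavins and tyrosines make me think of radicals, so I should settle the reference first. With a semiquinone or a tyrosyl radical, I would use a restricted determinant only for dispersion and take the reference energy from unrestricted Hartree–Fock, reconsidering if I found strong spin contamination.

Here, though, the flavin is fully oxidized and the cresol is an intact neutral molecule. Both are closed shells, so that choice does not arise. Ordinary restricted Hartree–Fock (RHF) serves for both terms, and I can follow the standard procedure.

First, I will run RHF on each pair, then on each partner at the same geometry with ghost functions on the other to get the counterpoise correction.

Second, I will compute the HFLD dispersion from the RHF orbitals and assemble ΔE_int = E_RHF(pair) − E_RHF(lumiflavin) − E_RHF(cresol) + E_disp.

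For an initial pass, NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) will do. That usually adds a few tenths of a kcal/mol of error, and differences between stacked and edge-on motifs may be off by more. I will therefore repeat close contenders with TightPNO and TCutPNO = 10⁻⁸, extrapolating from aug-cc-pVTZ and aug-cc-pVQZ. The flavin is delocalized, so I must confirm that the virtual orbitals still localize in those diffuse bases. I will not extrapolate the pair natural orbital space, since the convergence is not smooth.

Third, I will run DLPNO-CCSD(T) on one representative stack and inspect its local energy decomposition. HFLD depends on the omitted nondispersive correlation and triples roughly cancelling, and a large nondispersive term would send me to the full method. If the check is satisfactory, I will report the ranking from the RHF-based totals.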